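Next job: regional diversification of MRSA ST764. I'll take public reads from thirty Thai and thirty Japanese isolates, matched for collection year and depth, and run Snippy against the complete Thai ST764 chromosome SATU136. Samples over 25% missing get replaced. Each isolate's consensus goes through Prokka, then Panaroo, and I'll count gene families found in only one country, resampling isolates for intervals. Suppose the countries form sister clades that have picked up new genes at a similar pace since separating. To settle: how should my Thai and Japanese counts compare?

What can my count actually respond to? Prokka will annotate consensus sequences that are essentially SATU136 with small variants substituted. Reads from genes absent from that chromosome never reach Panaroo. Reference bias in SNP calling should be slight within one sequence type, and I am not estimating dates, but this missing sequence removes the very genes I want.

Genes gained only in Japan will be invisible. Thai gains will be visible if SATU136 carries them, and with uncovered positions masked, they will be absent from the Japanese sequences. One prophage could supply dozens of Thai-only families while occupying roughly 1.5% of the chromosome, easily passing my 25% filter. Japanese-only families could arise from annotation artefacts or reference genes missing from all my Thai samples, but I would see those even if Japan had gained nothing.

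So I expect a Thai excess and a Japanese count near zero, despite equal true gains. If my consensus retains reference bases at uncovered positions, both counts will be near zero instead. Resampling cannot repair either result. I should assemble each isolate de novo before running Prokka and Panaroo, after which the counts should be broadly similar.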